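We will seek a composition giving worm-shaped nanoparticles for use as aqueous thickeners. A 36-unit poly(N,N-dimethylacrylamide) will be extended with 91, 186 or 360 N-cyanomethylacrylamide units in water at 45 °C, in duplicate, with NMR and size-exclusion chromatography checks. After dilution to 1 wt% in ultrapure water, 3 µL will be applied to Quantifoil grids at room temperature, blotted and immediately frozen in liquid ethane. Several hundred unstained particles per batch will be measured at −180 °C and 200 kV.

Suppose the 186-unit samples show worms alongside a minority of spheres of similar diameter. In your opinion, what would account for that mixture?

The mixture most likely reflects real coexistence near the sphere-to-worm boundary. As the insoluble block grows, the 36-unit stabiliser becomes less able to maintain a highly curved surface, and spheres fuse into worms. Fusion along one direction roughly preserves diameter, so the remaining spheres should be about as wide as the worms. Incomplete fusion and the spread of block lengths both favour their survival.

Could grid preparation have produced the spheres? Blotting can align worms and sort particles by ice thickness, but creating spheres would require the cohesive cores to break up or reorganise during a few seconds of handling, below their synthesis temperature. That is unlikely for 186-unit insoluble blocks, and vitrification takes less than about a millisecond, with no staining or drying down. Sorting could shift the counted proportions somewhat without explaining away either shape.

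The 186-unit composition is therefore a predominantly worm-forming one, and a sensible candidate to take forward as a thickener.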